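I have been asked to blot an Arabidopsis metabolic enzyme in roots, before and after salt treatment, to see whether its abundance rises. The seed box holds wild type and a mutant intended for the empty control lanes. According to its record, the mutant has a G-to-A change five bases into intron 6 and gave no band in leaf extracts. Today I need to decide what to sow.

That blank came from leaves, and I am grinding roots. A change at the fifth base may leave the donor partly usable, with all the exons still there, so I should expect a band, perhaps faint, with or without salt. I need a validated deletion line too. I will sow all three and put their treated and untreated root extracts on one membrane. If the band appears in wild type and the point mutant but not in the deletion, the mutant still makes enzyme, and the deletion becomes my empty control.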